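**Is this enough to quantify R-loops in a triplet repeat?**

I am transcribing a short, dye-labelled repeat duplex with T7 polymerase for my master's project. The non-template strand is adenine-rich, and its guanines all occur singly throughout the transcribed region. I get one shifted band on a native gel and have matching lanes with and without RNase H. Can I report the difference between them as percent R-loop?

Yes. That approach can undercount when the displaced strand forms a stable G-quadruplex, especially one with short loops, because some R-loops then outlast mild digestion. Such folding normally needs runs of guanines, and yours occur singly, so the usual criterion applies.

Divide the shifted band by total DNA signal in each lane, subtract the treated fraction from the untreated fraction, and multiply by 100. Reports on resistance vary with the lab and enzyme, so confirm with a quick time course that your digestion has finished.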